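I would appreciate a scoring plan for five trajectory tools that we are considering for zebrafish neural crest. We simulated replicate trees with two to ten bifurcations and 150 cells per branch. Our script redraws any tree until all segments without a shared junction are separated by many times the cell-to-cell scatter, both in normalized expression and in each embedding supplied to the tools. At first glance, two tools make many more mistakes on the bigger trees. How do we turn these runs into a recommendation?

You can score all the trees and compare the tools directly. Falling accuracy is ambiguous when larger simulations also bring unrelated segments close together. That happens with unconstrained generators such as Splatter's paths mode, and it punishes some tools disproportionately. Your redraw rule already excludes it, including in the embeddings the tools receive, so you need neither discard the larger trees nor add a simulator to rule it out. Your constant number of cells per branch also keeps sampling comparable.

1. Assemble the true and inferred branch and pseudotime for every cell. Confirm that tools needing a root received the same one, and record failed runs so that they count in the comparison.

2. Measure branch recovery with normalized mutual information between true and inferred labels. It penalizes both chopping one branch into pieces and fusing several together.

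3. Measure ordering on the cells of the longest true route from root to tip, since positions on parallel branches have no meaningful order. Count the pairs whose inferred order agrees with the truth, C, and those that disagree, D. Calculate gamma = (C − D)/(C + D), which is 1 for perfect ordering and about 0 for random ordering.

4. Draw each score against the number of bifurcations, with one curve per tool and the variation between replicates shown. Take differences between tools on the same tree, treating trees as the independent units.

5. Favour the tool that does well on both scores at the amount of branching you expect in neural crest. If the scores favour different tools, decide whether fate assignment or timing matters more for your question.

If the two tools still deteriorate once formally scored, report that they have difficulty with increasing branching at the settings tested. State that the finding concerns clearly diverging lineages, since that is what you simulated.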